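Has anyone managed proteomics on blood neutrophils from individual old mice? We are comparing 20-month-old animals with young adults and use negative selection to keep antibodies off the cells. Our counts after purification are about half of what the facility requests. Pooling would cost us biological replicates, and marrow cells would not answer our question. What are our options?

Find out first how many of your Ly6G-positive cells also stain for CD41. Mouse neutrophils frequently pick up platelets and are then lost in selection. Spinning slowly leaves those platelets attached, while a mobilizing drug would change the very population you want to profile.

If such cells are plentiful, and neither the complexes nor the platelets are part of your question, pilot platelet depletion at both ages. With your committee's approval, give anti-GPIbα by vein at approximately 2 µg/g, between several hours and a day before terminal collection. Controls get an isotype antibody. CD41 counts should show platelets falling below a tenth of normal. Treated mice need careful handling because of bleeding, and human FcγRIIA transgenics also risk shock or thrombosis.

A doubling would close your gap and is within reach, but the evidence is sparse and I would not assume it extends to aged mice or proteomes. Calculate the purified fraction of input neutrophils, and compare purity, viability, CD62L, CD11b and protein profiles. If recovery improves without activation, treat both age groups identically.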